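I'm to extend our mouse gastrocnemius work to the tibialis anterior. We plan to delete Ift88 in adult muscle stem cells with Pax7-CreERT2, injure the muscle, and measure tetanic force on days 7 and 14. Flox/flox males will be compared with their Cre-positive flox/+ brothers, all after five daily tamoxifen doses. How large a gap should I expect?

Tamoxifen's own effect on repair is the obvious worry, but both groups get the same course. What bothers me more is that my reference animals receive part of the intervention. When a baseline moves in the same direction as the treatment, the shared movement drops out of the comparison. Rats injected with vancomycin as a gut-sparing control show metabolite changes resembling those from oral dosing, possibly because bile carries drug into the intestine, so subtracting them can understate the bacterial contribution.

Here, Cre will remove one copy from every control brother. I could end up calling cilia a minor contributor because both groups heal poorly.

Losing a single Ift88 allele in adult muscle stem cells can reduce both ciliation and regeneration. That plausibly holds in this muscle too, so I expect a narrowed gap, though I can't say by how much. I'll breed Cre-positive +/+ littermates as controls, give them tamoxifen, and keep heterozygotes as a separate partial-loss group. To check, I'll compare force across all three genotypes and score stem cell cilia on about 20 uninjured fibers from each of at least four mice per genotype.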